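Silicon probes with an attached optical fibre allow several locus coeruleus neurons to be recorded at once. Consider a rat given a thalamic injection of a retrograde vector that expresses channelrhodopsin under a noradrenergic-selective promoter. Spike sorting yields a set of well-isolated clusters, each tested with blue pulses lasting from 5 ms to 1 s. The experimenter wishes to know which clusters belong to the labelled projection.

Whatever the electrode, identity here should rest on the long pulses. For each cluster, compare spike counts during ten to twenty 1 s pulses with counts in the preceding seconds. Accept a consistent increase (for example, paired permutation p < 0.01) if evoked and spontaneous waveforms match.

The customary demand for prompt spikes after brief flashes discards roughly a third to a half of light-excited cells. These neurons charge slowly, and retrograde labelling gives small photocurrents, so reaching threshold can take tens of milliseconds. Latency and jitter therefore mostly reflect photocurrent size and should simply be reported. Timing rules guard against synaptic excitation, but activating noradrenergic cells appears to inhibit their untransduced neighbours. A cluster that needs 0.1–1 s of light thus counts as tagged.

The loss estimate is rough, the evidence for inhibition comes from young rat slices, and results across laboratories are mixed. Check your own preparation by confirming that opsin is confined to dopamine β-hydroxylase-positive cells, illuminating opsin-free animals, and collision testing any cluster whose identity is critical.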